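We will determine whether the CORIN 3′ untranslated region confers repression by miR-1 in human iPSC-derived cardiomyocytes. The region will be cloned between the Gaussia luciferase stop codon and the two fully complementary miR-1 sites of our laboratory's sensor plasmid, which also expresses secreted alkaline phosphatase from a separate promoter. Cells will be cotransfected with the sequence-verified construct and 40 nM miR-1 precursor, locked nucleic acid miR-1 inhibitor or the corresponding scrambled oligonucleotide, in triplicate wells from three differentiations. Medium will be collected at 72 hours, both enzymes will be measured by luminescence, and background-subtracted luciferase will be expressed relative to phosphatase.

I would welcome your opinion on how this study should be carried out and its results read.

Let's draw the transcript: Gaussia luciferase, then the CORIN 3′ UTR, then two fully complementary miR-1 sites. The standard UTR assay was built around reporters with no strong response of their own to the miRNA, so that repression can be assigned to the insert. Our plasmid lacks that property. Its perfect sites let miR-1-loaded Argonaute 2 cleave the message, which is usually much more effective than repression through a natural seed match.

If we imagine that CORIN contributes nothing, the precursor still lowers luciferase and the inhibitor still raises it. The assay also works best in cells with little of the miRNA, whereas cardiomyocytes are rich in miR-1. We may therefore start near the floor, with a modest further fall from the precursor and a large rise from the inhibitor.

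Could the oligonucleotides also alter expression or secretion generally? They could, but phosphatase normalisation should absorb much of that, and the remainder is probably small beside cleavage. Neither phosphatase nor scrambled controls can correct for the sensor sites, because their response is specific to miR-1.

As designed, we would get an apparently positive result whether or not CORIN is a target. We should remove both sensor sites and compare the wild-type UTR, a version with its candidate seed matches mutated, and the site-free empty vector, each with all the oligonucleotides. The original sensor becomes our separate positive control. We can conclude that the UTR confers repression if the precursor lowers, or the inhibitor raises, its ratio beyond any empty-vector response, and seed mutation removes that effect.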